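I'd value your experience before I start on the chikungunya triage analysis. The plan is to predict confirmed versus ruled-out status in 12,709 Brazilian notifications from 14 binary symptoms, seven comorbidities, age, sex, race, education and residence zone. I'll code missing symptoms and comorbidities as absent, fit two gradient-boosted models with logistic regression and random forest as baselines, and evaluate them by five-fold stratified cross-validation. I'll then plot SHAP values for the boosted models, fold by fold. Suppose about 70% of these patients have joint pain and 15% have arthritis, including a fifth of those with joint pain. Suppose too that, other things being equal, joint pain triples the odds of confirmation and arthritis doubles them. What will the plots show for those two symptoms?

My first question is whether these symptoms overlap too much for the models to tell them apart. A fifth of 70% is 14%, so nearly everyone with arthritis also has joint pain. That sounds troublesome, but most people with joint pain have no arthritis, and the correlation works out to only about 0.21. I count roughly 1,780 patients with both, 7,120 with joint pain alone, 130 with arthritis alone and 3,690 with neither. Thousands of patients therefore inform each effect. Serious swapping of credit would need a much tighter correlation, and here I would expect only slight sharing, with some noise in the small arthritis-only group.

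Next I consider coding blanks as absent. That could weaken the contrasts if many true symptoms went unrecorded, or distort them if form completion depended on the outcome. However, joint pain's effect would need to shrink by more than half, with arthritis untouched, to reverse their order. Nothing given suggests that, and I take your figures to describe the coded data.

On the log-odds scale, the effects are about 1.10 for joint pain and 0.69 for arthritis. SHAP measures each against the average patient, so having a common symptom earns a small push, while lacking it earns a large one. Joint pain should contribute roughly +0.33 when present and −0.77 when absent. Arthritis should contribute roughly +0.59 when present and −0.10 when absent.

So I expect both boosted models to show both symptoms favouring confirmation, with joint pain clearly more important overall: a mean absolute SHAP of roughly 0.46 against 0.18. Joint pain will have a large cluster modestly right of zero and a smaller one well to the left. Arthritis will have most points just left of zero and a minority well to the right. Regularization may trim these values, but the directions and order should hold across all five folds.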